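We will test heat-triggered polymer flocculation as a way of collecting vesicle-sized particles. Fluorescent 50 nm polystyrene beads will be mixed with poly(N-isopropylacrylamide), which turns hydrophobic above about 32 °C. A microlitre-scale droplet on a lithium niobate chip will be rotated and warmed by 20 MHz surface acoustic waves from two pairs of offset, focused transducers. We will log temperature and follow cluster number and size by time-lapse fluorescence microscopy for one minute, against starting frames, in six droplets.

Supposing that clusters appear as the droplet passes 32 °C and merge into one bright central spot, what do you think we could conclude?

The signal starts as dye inside dispersed beads, each too small to resolve. On warming, the polymer collapses and can adsorb to the beads or enclose them. Dye might instead pass into the hydrophobic polymer, or the turbid flocs might scatter excitation light. Embedded dye should escape very little in one minute of mild warming, however, and proper emission filters reject scatter. Bright clusters should therefore contain beads.

The next question is whether sound and swirling could gather the beads without flocculation. Spinning droplets can concentrate particles, so this is a fair alternative. Radiation force scales with particle volume, though, and at 20 MHz it is very weak on 50 nm polystyrene compared with streaming drag. A 5 µm floc has a million times the volume and migrates far more readily. Flow acting alone would also be expected to build a central spot progressively from the moment the drive starts. It would not readily explain discrete clusters appearing just at the polymer's transition temperature and then merging. A polymer-free droplet would measure any direct contribution, but that contribution is unlikely to dominate.

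Finally, the image shows the beads that reached the spot and says little about those left dispersed, stuck to the chip or held at the droplet surface. A small fraction concentrated into a tiny volume can look very bright. Polystyrene is also more hydrophobic than a hydrated, protein-coated vesicle, so the two need not be captured equally.

The observation would support the intended mechanism: warming through about 32 °C triggers polymer flocculation that captures 50 nm beads, and the acoustically driven rotation gathers the flocs centrally within a minute. This is a sound proof of principle for vesicle-sized beads. A recovery figure would require measuring fluorescence in the pellet and remaining liquid, and vesicle capture would need testing with vesicles.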